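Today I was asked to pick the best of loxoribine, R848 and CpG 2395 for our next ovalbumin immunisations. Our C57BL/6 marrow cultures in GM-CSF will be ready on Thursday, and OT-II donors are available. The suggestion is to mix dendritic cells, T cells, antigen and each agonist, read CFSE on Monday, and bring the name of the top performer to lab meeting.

I doubt that plate alone could answer the question. These dendritic cells already prime well, and TLR7/9 agonists make them release nitric oxide and PGE2. Division could drop to nearly nothing with all three candidates. Blocking nitric oxide synthase would barely help, and blocking cyclooxygenase would help modestly. I need both blocked for substantial rescue.

1. I will seed 1×10^5 dendritic cells and 5×10^5 CFSE-labelled OT-II cells per well in 48-well plates.
2. I will test vehicle and each agonist with and without 25 μg/ml ovalbumin. TLR7 stimulation can kill T cells even without antigen.
3. From setup, every condition gets four arms: solvent, 40 μM L-NMMA, 10 μM indomethacin, and both.
4. An uninhibited series gets 0.1 μM cognate peptide, which may separate candidates that all abolish the protein response.
5. On days three to four, I will assay nitrite by Griess reaction, and PGE2 and IFN-γ by ELISA.
6. On day four, I will record CFSE dilution, live counts and the dead CD4 fraction. Incomplete rescue means titrating the inhibitors against leftover mediators.
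7. I will divide each response by ovalbumin alone in the same arm, since the drugs lift that control too.

I must resist presenting the rescued winner as the answer. Double inhibition estimates stimulation, but the agonist with the mildest suppression and least nitrite and PGE2 without drugs may do better in mice. That link is only a thinly supported correlation, so I will show both results and check them.

Because duration and precursor number alter inhibitor effects, I will also culture 5×10^3 T cells with 1×10^5 dendritic cells for two weeks, refreshing the medium. After adding congenic reference cells at harvest, I can calculate T cell number as (target events ÷ reference events) × reference cells added.

Finally, I will compare expansion in immunised mice around day eleven, as day four can hide differences. The inhibitors are assay tools and will stay out of the animals.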